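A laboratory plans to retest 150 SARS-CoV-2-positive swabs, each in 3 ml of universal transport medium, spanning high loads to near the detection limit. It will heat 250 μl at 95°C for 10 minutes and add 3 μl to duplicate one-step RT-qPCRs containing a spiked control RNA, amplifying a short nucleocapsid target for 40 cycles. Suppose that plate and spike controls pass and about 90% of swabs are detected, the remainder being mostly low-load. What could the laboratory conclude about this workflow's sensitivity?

My first question is whether ten minutes at 95°C destroys enough RNA to matter. Heat does fragment RNA, especially with divalent cations present, and the spike would not reveal damage that occurred before it was added. But a short amplicon needs only a short intact stretch, so most targets should survive. A severe loss would also remove moderate-load samples, which is not the main pattern here. Besides, heating is part of the workflow, so any loss it causes properly belongs in the measured sensitivity.

I also consider sampling. Three microlitres is a thousandth of the specimen, so a swab containing 1,000 copies supplies about one per well. Some misses near the limit are therefore expected even with perfect chemistry, and the passing spikes argue against substantial inhibition.

I would conclude that the workflow detects about 90% of known positives in a panel like this, with a 95% interval of roughly 84 to 94%. It works well at high and moderate loads and loses mainly weak positives. The laboratory should report detection by load band, since a population with more weak samples would give a lower overall figure.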